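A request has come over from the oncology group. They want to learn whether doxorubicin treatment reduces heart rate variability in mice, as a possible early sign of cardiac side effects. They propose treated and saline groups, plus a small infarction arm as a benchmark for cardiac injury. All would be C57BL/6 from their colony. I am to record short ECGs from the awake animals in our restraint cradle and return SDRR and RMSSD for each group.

I can only detect a decrease if healthy mice have variability to spare in that cradle. Restrained C57BL/6 mice generally have so little that even substantial infarction barely registers. A flat result could make doxorubicin look harmless. First-generation C57BL/6 × 129/Sv crosses sit three to four times higher, and infarction takes away something like 60–80%.

I cannot assume that figure for chemotherapy. Even for infarction it comes from one laboratory, without sham controls, and experience elsewhere is mixed. My plan has to test it here.

First, I will get B6129SF1/J males and females aged three to six months. I will avoid pure 129 mice because their infarcted ventricles tend to rupture.

Second, and most important, I will acclimatise them as intended and take ten-minute ECGs alongside a few colony mice. Unless the hybrids are several times more variable, I have no reason to switch. Their spread will set the group sizes, assuming a fairly small effect.

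Third, I will record both backgrounds before and ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg). I am looking for the strains to converge. RMSSD should roughly halve in either, so that alone would not identify the better one.

Fourth, I will budget for losing about half the infarction arm, which means 2.5 males or two females for each survivor. Doxorubicin tolerance in hybrids needs its own estimate.

Fifth, the benchmark needs shams, with recordings at 3, 7, 14 and 28 days. I will skip the first postoperative day because the operation and buprenorphine distort it. Drug and saline groups will share their own schedule.

Finally, I will not call autonomic tone normal just because heart rate holds steady. A chronically infarcted heart beats more slowly on its own, which can hide sympathetic drive. If oncology also wants fibrosis or arrhythmia data, I will consider the strain separately for those.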